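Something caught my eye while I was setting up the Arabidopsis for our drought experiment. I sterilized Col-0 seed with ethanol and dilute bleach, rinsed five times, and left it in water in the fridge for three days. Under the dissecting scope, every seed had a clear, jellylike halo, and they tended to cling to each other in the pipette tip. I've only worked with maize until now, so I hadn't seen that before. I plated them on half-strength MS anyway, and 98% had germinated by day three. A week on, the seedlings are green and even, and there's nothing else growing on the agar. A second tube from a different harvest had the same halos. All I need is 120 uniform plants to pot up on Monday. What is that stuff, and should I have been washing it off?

That's seed mucilage, and it's perfectly normal. The outer cells of the Arabidopsis seed coat release a gel, mostly pectin, as soon as they get wet. There's no need to wash it off, and with 98% germination and clean plates you're set for Monday.

- Pot about 140 so you can choose 120 matching plants, then randomize them across treatments.
- Lift seedlings from under the cotyledons without squeezing the stem, and keep them under a clear dome for three or four days.
- Weigh the same amount of evenly moist mix into each pot so they dry down comparably.

Next time, suspend the seed in sterile 0.1% agarose, which makes it easier to pipette one at a time.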